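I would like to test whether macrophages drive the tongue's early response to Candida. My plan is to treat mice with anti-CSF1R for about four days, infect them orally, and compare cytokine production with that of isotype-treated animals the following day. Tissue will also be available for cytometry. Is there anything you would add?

Establish which cells disappear before assigning any effect. Unlike in many organs, this treatment leaves the infected tongue's Langerin⁻ macrophage-like cells at about normal abundance and chiefly depletes Langerin⁺ dendritic cells.

Prepare a digest that releases the epithelium, separate CD11c⁺MHCII⁺ leukocytes by Langerin and CD11b, and compare bead-based counts between your infected groups. Identify incoming monocytes with Ly6C and CCR2. Avoid assigning lineage by CD64, as it marks these dendritic cells too.

If your counts confirm this still thinly documented pattern, reduced IL-17A points first to dendritic cell loss, although surviving cells might also behave differently.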